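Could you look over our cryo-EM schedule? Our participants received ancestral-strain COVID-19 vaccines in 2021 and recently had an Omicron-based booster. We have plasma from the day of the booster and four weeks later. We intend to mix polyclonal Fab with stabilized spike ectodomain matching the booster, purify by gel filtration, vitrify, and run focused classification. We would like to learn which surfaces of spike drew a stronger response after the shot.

Add ancestral spike, and prepare four separate complexes per person by pairing each bleed with each spike. The booster can recall ancestral-primed B cells through avidity, although their Fabs may fall off Omicron spike during gel filtration. Higher resolution cannot recover a Fab that left before freezing, and adding more Fab will not slow its departure.

Keep the Fab-to-spike ratio constant, and vitrify promptly with the same delay after every column run. Classify all datasets alike. Compare week four with baseline on each spike, then combine the sites that emerged or strengthened on either. Do not drop the ancestral baseline to save grids, because antibodies left from 2021 would then look boosted.

Test any site seen only on ancestral spike by competition with the paired plasma. If you can isolate a matching monoclonal, measure its Fab kinetics on both spikes. Weaker but real Omicron binding would support recall.

The direct evidence is slim and comes from influenza, so begin with a few participants to see whether ancestral spike adds sites.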